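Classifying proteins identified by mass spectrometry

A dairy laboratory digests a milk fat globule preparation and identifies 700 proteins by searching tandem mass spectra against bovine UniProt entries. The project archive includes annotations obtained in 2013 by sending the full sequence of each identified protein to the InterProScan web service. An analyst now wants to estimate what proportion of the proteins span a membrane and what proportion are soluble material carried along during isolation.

Such lists arise by matching spectra to database records, so every sequence sent for annotation is an exact copy of a UniProt entry. Around 2013, these were precisely the queries for which online InterProScan could report domains yet give no transmembrane predictions and no warning. Stored results apparently excluded licensed predictors, whereas a sequence differing by one residue was analyzed afresh. Counting archived helices could therefore make even a membrane-rich preparation look wholly soluble.

The remedy is to regard the old negatives as undetermined and run TMHMM and SignalP directly on the full sequences. Set aside fragments, whose missing ends may have held anchors, and discount N-terminal helices better explained as signal peptides. The predicted membrane-spanning proportion is the number of complete proteins with a remaining helix divided by the number of complete proteins tested. The domain annotations can stand.

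The omission is known only from informal observation and may not affect other releases. An installation can be examined by submitting an established membrane protein from UniProt alongside a singly substituted copy. Helices confined to the copy reveal the fault.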